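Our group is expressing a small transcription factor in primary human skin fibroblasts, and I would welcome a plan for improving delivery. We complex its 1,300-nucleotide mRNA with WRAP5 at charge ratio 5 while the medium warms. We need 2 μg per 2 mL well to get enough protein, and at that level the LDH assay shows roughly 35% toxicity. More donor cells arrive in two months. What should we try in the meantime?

Use the wait to find out whether older particles are kinder to your fibroblasts. Adjusting only the amounts in same-day mixtures misses the possibility that an unchanged recipe loses toxicity in storage. WRAP5 particles held at 4 °C for 30–90 days can remain effective while causing far less leakage. That rests on limited HeLa evidence with a shorter reporter, so your cells and transcript need their own test.

1. Assemble a batch now, allowing 6 nmol of peptide for each 2 μg of mRNA. Dilute them separately to matching volumes in 5% glucose and transfer the RNA into the peptide. Follow a 30-minute rest with five minutes of sonication.
2. Keep this complete mixture at 4 °C for a month, setting aside peptide and frozen RNA for comparison.
3. Look for diameters of about 50–90 nm and polydispersity around 0.4 or less by dynamic light scattering. Sonicate for another five minutes if the sample is heterogeneous.
4. Treat neighboring wells from one donor with stored or newly assembled particles. Withhold serum for four hours, then bring it to 10%.
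5. Assay LDH at 24 hours and blot all lysates together.

Use stored particles on the incoming cells only if they reduce leakage and still yield enough transcription factor.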